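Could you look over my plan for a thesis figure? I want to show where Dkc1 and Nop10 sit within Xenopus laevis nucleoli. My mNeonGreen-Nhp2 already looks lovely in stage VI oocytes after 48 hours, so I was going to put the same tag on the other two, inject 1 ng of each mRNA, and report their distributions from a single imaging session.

That session would probably make two real nucleolar residents look nucleoplasmic. Unlike Nhp2, new Dkc1 and Nop10 do not detectably collect in an oocyte's existing nucleoli, perhaps because their places are taken and seldom freed.

Put Dkc1 into embryos, where it does collect. Deliver 100–500 pg by the two-cell stage, alongside red-tagged fibrillarin, and look the following day, once gastrulation is over. Try Nop10 in embryos and oocytes side by side, since its success in embryos is unestablished. Assign a layer only where the full-length fusion is clearly enriched.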